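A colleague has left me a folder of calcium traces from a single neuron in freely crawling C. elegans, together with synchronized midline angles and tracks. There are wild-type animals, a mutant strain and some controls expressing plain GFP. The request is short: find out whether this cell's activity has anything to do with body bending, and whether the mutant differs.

My first impulse is to correlate calcium with the sum of absolute angles. But what would a null mean? That sum contains both the crawling wave and turning, and one tends to fade as the other builds. The worm could change its movement considerably while my number sat still. An amplitude change without a preferred side or phase could slip past signed and phase analyses as well. I need to pull the two apart first.

Each frame becomes a vector θ of about 24 signed angles. Principal component analysis of wild-type frames, covering straight travel and turns, supplies the eigenworms. The mutant must use these same axes, or its amplitudes won't be comparable.

I take a₁ = θ·e₁ and a₂ = θ·e₂, build the wave u = a₁e₁ + a₂e₂, and keep the entire remainder r = θ − u as turning. My main readouts are U = Σ|uᵢ| and T = Σ|rᵢ|. Total bending gets its own column because adding those two won't generally reproduce it.

Is the split believable? I should see about 85% or more of the variance in four components, orderly waves in u that cycle faster as the worm speeds up, and higher T where the track curves. Bad skeletons also inflate T, so I'll watch the extreme frames.

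Next I set aside reversals and pauses, whose calcium signals could dominate. I align forward stretches on calcium peaks and average U, T and the total, trying one- to two-second comparison windows suited to the transients. This is worth doing even if whole-trace correlations are near zero. I'll check consistency between worms, repeat with shifted traces and the GFP animals, and then compare genotypes.

Support for this approach comes mainly from one neuron in food-deprived worms, so I can't assume cancellation here. Both curves may be flat. If they diverge, I have a single observation of altered bending style, which could reflect either command or feedback.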